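More iron, better extraction: that is the hasty verdict when microbiologists harvest the tiny magnets that some bacteria grow. Yet a method that breaks fewer cells can score higher. Intact bacteria are magnetic too, and probably carry extra iron through the purification.

The difficulty is a general one. A selective purification admits whatever passes its test, and a broad measurement then counts all of it as the desired product.

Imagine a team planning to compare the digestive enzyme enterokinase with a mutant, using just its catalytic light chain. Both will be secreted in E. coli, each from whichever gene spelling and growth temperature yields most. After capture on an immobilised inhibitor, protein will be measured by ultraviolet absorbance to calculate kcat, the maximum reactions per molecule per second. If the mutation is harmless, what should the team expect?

The inhibitor is their magnet, and absorbance their iron assay. A molecule may bind well enough to be captured yet work badly, and it still absorbs light. The more such molecules a batch holds, the slower its enzyme appears. A harmless mutation could look damaging or helpful, depending on which batch is worse.

Indeed, the very same enterokinase protein can differ three- to fivefold in apparent kcat when made from synonymous genes or at different temperatures. Faulty folding is the probable explanation, though it is unproven, and no combination is always best.

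The team should use genes that differ only at the mutation, and express both at one temperature, chosen for the parent's activity per milligram. They should make up any shortfall with bigger cultures, count working active sites where possible, and believe only differences larger than those between independent batches.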